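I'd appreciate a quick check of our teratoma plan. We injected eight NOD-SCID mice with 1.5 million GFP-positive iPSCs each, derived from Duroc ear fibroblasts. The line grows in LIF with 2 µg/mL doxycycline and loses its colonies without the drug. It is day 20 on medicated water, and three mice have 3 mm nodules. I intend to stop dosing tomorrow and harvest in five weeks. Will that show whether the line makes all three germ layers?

The loss of colonies without doxycycline is the detail that matters. Your nodules may share that dependence, and at 3 mm they have almost no tissue to spare. Withdrawal can remove most of a graft's volume within a week, so an empty site five weeks later would say little about potential.

Leave the mice on 2 mg/mL doxycycline until individual tumors are close to 10 mm, provided welfare limits allow. Plan for roughly another month, during which more nodules may appear. Move each qualifying mouse to plain water and take daily caliper readings. Harvest seven days afterward, or immediately if the diameter halves or reaches 5 mm. Don't hold out for a rebound.

Alongside routine histology, look for GFP overlapping with βIII-tubulin, smooth muscle actin and SOX17, which can all be detectable that early. Include a never-dosed group followed for the full duration.

This schedule has little validation across lines, so check it against your own curves. Report success as three-lineage differentiation following transgene-supported growth.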